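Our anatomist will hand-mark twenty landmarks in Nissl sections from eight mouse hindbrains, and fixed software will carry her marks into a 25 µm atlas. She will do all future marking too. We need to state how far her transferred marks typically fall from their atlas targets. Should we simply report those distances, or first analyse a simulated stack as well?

Your number will have two sources, which causes trouble when it is attributed to just one. A probe for the lipid phosphatidylserine, for example, overstates the amount on yeast vesicles because an unexplained background is counted as lipid. Landmark distances can likewise overstate an algorithm's error severalfold by including the expert's.

But you are asking where her marks end up after the whole procedure. Her mistakes may well dominate, and they belong in that answer. Dividing the blame would leave it unchanged. Report the distances directly for each brain, described as the error of marking and registration together. You don't need the simulation.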